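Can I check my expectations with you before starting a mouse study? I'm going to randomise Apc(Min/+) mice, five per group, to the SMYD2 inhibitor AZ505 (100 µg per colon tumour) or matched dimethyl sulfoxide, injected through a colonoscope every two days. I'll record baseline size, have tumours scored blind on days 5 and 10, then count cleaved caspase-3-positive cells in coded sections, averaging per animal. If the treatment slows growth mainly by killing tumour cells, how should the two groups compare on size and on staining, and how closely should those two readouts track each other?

Let's put ourselves inside a tumour cell. Every two days a needle arrives, followed by a pulse of solvent and drug that spreads unevenly and then drains away. Cells beside the track may die from the puncture or the dimethyl sulfoxide. Controls experience the same insult, so this raises the background in both groups. It would hide the effect only if injury dominated the sections, and we can limit that by scoring intact tumour epithelium away from the track.

Now suppose our cell commits to apoptosis. It carries cleaved caspase-3 for a matter of hours before being engulfed or shed into the lumen. Its absence counts towards size permanently, but we can stain it only during that brief window. Could all the dying be over by harvest? That would take a short, synchronous burst or early exhaustion of the sensitive cells. With repeated dosing and cells responding at different times, some continuing excess is more likely. We should still collect at a fixed interval, roughly a day after the last injection, and fix promptly.

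Our cell might also be responding to AZ505 binding something besides SMYD2, which is plausible at high local concentrations. That limits attribution to SMYD2, but killing through either route predicts the same direction for both readouts.

So we expect treated tumours to grow less from baseline, or perhaps shrink, with a clearer gap on day 10 than on day 5, and to contain a higher fraction of cleaved caspase-3-positive cells. Animals with more staining should tend to show less growth, but only loosely, because size accumulates ten days of division and loss while staining samples the last few hours. A modest staining increase can accompany a substantial size difference, and a weak correlation among five mice per group would not argue against killing.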